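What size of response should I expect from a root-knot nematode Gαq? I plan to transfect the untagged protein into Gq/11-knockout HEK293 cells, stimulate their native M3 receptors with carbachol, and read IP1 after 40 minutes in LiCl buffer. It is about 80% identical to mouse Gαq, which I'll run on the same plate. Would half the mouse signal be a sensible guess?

Best answer: People usually worry about IP1 breaking down during the incubation, but your lithium covers that.

I'd question the assumption that a test suited to one target gives a proportionally smaller reading with another. Below the detection limit, you just get background. An antibody that recognises one CD16A receptor variant on donor immune cells can barely stain engineered cells carrying that same variant, probably because they display less of it.

Your mouse wells could similarly look excellent while a functional worm protein looks dead. I can't predict a size, but be prepared for zero.

A cyst nematode's Gαq can be silent in this setup, even with the chaperone RIC-8A or extra M3, and respond only when given both. Folding and coupling are the suspected obstacles. Not all labs agree, and your species may differ, so check.

Start with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish. Compare with mixes omitting either or both helpers, each with a no-Gαq control, and let those curves set your expectations.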